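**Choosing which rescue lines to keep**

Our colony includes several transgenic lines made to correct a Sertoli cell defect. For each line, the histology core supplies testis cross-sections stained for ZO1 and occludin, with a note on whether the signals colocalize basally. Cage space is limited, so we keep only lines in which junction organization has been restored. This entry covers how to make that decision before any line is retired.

1. **Record the core's result as protein position only.** A failed rescue can show basal colocalization, because edge-on cuts through fragments resemble cuts through an intact mesh.
2. **Prepare whole tubules from every candidate line.** Tease them from fresh testes, then fix, permeabilize, block and stain for ZO1 and WT1. Leaving them unsectioned keeps entire cell borders visible.
3. **Include wild-type and unrescued mice in each batch.** Wild-type borders must connect, or handling damage could be mistaken for failed rescue. Unrescued mice show what needs correcting.
4. **Image the surface with confocal stacks.** Make maximum-intensity projections through the near junctional layer only, since the far wall can make broken outlines look closed.
5. **Survey several regions per mouse.** Junctions remodel with stage, so one field may mislead.
6. **Select lines by continuity.** For each mouse, divide the number of completely outlined Sertoli cells by the number examined. This score is unvalidated, so inspect the images and do not retire a line over a small difference.
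7. **Test sealing separately before claiming functional rescue.** Use interstitial sulfo-NHS-LC-biotin in other testes, because connected ZO1 can accompany a leaky barrier.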